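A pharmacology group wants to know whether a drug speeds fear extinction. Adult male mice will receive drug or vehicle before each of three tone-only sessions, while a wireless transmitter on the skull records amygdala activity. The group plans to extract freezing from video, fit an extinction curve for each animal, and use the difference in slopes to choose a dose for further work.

**What could flatten both curves despite successful extinction?**

Mice may rest the transmitter against the floor or wall. Resting then looks like freezing, potentially hiding a drug effect.

**Would blinded hand scoring rescue the slopes?**

No. Observers see the same ambiguous nose-down posture, and excluding it also removes real freezing.

**What should precede dosing?**

Film habituated, unconditioned mice from the side for whole sessions, with and without transmitters, because no safe weight is established. If propping or extra immobility appears, lighten the hardware and retest. If ambiguity remains common, estimate extinction in separate, unequipped mice.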